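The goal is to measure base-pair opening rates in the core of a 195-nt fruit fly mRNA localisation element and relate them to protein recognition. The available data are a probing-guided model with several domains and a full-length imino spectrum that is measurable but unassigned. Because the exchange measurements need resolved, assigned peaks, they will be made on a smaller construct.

Ordinarily one would cut at modelled helices and stop once the fold breaks, but this can yield an oversized construct or rates for pairs absent from the parent. A better procedure follows from the origin of the signals.

An imino proton is visible when protected from water exchange, usually by pairing, and its shift reflects its surroundings. The intact spectrum is thus a fingerprint even without assignments. Since conditions also affect it, fix them throughout, for example at 20 mM MES, pH 6.0, 50 mM NaCl and 298 K.

Deleting an independent flank should only subtract peaks. So delete 10, 20, 30 and 40 nt from each end simultaneously, onward to the target region, allowing for residues added for transcription. Any clear new peak suggests altered pairing. A reference peak that survives in any shorter fragment is provisionally core and must be retained.

Now consider what a cut does. It removes contacts, but it can also free one strand of a helix to compete for other partners. A further cut can delete that competitor. Native folding can therefore vanish and return as length falls, and no failure sets a lower limit. It follows that you should cross the primers to give unequal deletions in 10-nt increments, reaching below failed lengths, and look for restored signals.

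The interval between keeping a competitor and losing a needed contact may be just one nucleotide wide. Hence, wherever adjacent constructs bracket a change, even if neither passes, anchor one end and lengthen the shorter by single residues. Afterwards, try reducing the opposite end.

Select the smallest construct with all core signals and no foreign ones. Verify it against the parent's imino NOESY and, if possible, by protein binding. Only then assign it, using models compatible with the observed noncanonical pairs, and measure exchange.

Support for this is limited to one magnesium-free RNA, so let the scan show how sensitive yours is. Spectral agreement does not establish identical tertiary structure.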